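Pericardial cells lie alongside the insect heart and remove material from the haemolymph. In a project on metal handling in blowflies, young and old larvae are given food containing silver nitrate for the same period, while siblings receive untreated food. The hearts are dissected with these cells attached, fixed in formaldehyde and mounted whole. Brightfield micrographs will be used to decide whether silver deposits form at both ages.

The customary practice is to protect silver-containing specimens from light and photograph them as found. Its weakness is that deposits can remain yellowish and escape notice. In fixed Drosophila garland cells, roughly 10 seconds of mercury-lamp illumination through a DAPI filter makes them lastingly brown.

That observation is qualitative and may not transfer to blowflies, so test it first. Image a spare silver-fed heart, then image it again after 5, 10, 20 and 40 seconds of accumulated UV from a warmed lamp. Deposits that start out dark will gain little. If they do darken, select the briefest exposure that completes the change.

Apply that exposure to every field at both ages, however blank it appears, with unchanged objective, attenuation and field diaphragm. Navigate by transmitted light, and space the fields along the heart so that none is irradiated twice. Afterwards, acquire brightfield focus stacks using camera settings established on a developed specimen. Irradiate the untreated siblings too, to distinguish natural pigment from silver. Report where deposits occur, since their depth of colour is not a validated measure of quantity.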